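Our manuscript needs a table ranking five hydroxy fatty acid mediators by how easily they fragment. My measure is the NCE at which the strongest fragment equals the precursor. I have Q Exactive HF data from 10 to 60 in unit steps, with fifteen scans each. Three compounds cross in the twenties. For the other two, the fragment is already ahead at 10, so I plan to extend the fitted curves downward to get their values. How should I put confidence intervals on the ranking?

Those last two compounds cannot be given crossover values from these data, with or without intervals. On your instrument, mediator intensities commonly stop responding below approximately NCE 18. A smooth curve extended through that stretch supplies a slope you never measured, so their order would come from the model alone.

Begin by finding where each compound starts to respond. Compare the scans at 10, 18 and 20 against their scatter, then use your unit steps to place the edge, which may be higher or lower than 18.

Refit the precursor and fragment separately as fractions of total scan intensity, using shifted, scaled log-normal curves and excluding settings below that edge. Do this for the three measurable compounds in particular, because a flat run of points can distort a fit and shift its crossing. Check for patterned residuals near the edge.

For crossings above the edge, resample scans within each energy and refit to obtain intervals. These will reflect scan noise only, so repeat the infusions if the ranks are close.

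List the other two together as "crossover unresolved; fragment already dominant at the lowest settings", and leave them unranked against each other.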